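The bacterial gene hutA normally switches on when iron is scarce. In mutants lacking export pumps, it rises even in rich medium, driven by a separate stress response. Anyone following that gene alone diagnoses a starvation that other iron-responsive genes don't support.

Chromosome-binding assays have a related weakness. A drug that removes gene-activating cofactors can make cells produce more of the introduced protein under study, possibly masking a drop in its binding. Each intervention has its own route to the readout.

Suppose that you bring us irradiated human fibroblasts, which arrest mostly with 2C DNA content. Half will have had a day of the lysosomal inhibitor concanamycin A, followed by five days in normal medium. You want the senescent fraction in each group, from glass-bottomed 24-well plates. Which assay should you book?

We first ask whether your treatment has such a route, because it could then create a difference where none exists. The standard senescence stain, SA-β-gal, needs a lysosomal enzyme, so it does. In doxorubicin-treated cancer cells, a 24-hour pulse of the related inhibitor bafilomycin A1 nearly abolishes staining a week after washout, probably through lasting enzyme disruption, while other signs of senescence remain. For your cells and drug this is only a suspicion, but the risk is a false report of fewer senescent cells.

Book imaging, and define senescence without SA-β-gal. Score enlarged, p21-positive cells that are negative after 24 hours of EdU, using the untreated 95th percentiles as size and p21 thresholds. DNA content helps in polyploid cancer cultures, but would miss your 2C cells. Stain separate wells for SA-β-gal, which should broadly match your score after irradiation alone. If only the stain collapses after concanamycin, suspect interference.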